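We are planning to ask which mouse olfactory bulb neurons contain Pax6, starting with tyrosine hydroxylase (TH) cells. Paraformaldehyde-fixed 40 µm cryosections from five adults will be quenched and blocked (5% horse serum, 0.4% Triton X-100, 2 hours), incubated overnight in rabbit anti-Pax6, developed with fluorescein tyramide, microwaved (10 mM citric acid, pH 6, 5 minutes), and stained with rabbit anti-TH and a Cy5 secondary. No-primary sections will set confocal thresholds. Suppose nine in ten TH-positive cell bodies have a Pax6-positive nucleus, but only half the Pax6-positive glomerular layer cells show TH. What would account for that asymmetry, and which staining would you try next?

Both primaries are raised in rabbit, so the Cy5 secondary could in principle bind leftover anti-Pax6 and create false double labelling, which no-primary sections would not reveal. Your sequence is designed to prevent that, however. Tyramide deposits fluorescein covalently, and microwaving in citrate strips or denatures the first antibodies while leaving the deposit behind. Any carry-over would also put Cy5 in Pax6-positive nuclei generally, whereas TH fills the cytoplasm and processes. With half the Pax6 cells lacking TH signal, and the two markers in distinguishable compartments, cross-reaction is not a credible explanation for your pattern.

The asymmetry means that the dopaminergic cells are largely a subset of a bigger Pax6 population. For every 100 TH cells in the glomerular layer, about 90 would contain Pax6. If those are half of the Pax6 cells, there are about 180 in all, leaving 90 without TH. That is biologically reasonable, because Pax6 helps to specify and maintain the dopaminergic phenotype but is not confined to it. Much of the remainder is likely to belong to other periglomerular interneuron classes. Some may be young dopaminergic neurons, since TH appears late in their maturation and depends on sensory input.

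I would stain for Pax6 with calretinin next. Calretinin marks an abundant periglomerular population that is essentially separate from the TH cells, so even partial overlap could account for many of the unexplained nuclei. Calbindin would follow, to cover the other major class, although I would expect it to contribute less.

Keep the same tyramide and microwave sequence and score individual cells through confocal stacks. For each mouse, count in both directions again: the fraction of calretinin cells containing Pax6, and the fraction of Pax6 cells containing calretinin. The second figure tells you how much of the TH-negative half you have identified.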